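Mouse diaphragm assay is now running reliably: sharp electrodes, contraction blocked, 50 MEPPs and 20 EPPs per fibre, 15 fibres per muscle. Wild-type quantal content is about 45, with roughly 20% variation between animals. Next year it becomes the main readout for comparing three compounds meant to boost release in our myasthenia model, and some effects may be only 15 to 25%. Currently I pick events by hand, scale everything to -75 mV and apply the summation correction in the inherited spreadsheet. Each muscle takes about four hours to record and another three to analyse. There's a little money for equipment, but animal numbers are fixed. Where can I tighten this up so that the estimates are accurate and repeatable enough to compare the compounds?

Your biggest gain is to make each animal its own control. With 20% variation, separate groups need about 16 animals each to detect a 20% change with 80% power, and nearly 30 for 15%. For acute compounds, record before and after application, with time-matched vehicle controls, or randomise hemidiaphragms between drug and vehicle. If animals must be dosed chronically, balance litter, sex and recording day, and share one control group. Either way, work blind and treat the animal as your n.

I'd spend the money on two-electrode voltage clamp, if it stretches to a second headstage and manipulator or a used amplifier. At your quantal content the summation correction is substantial, and any error distorts the drug effect. Clamp at -75 mV with both electrodes within about 100 µm of the endplate. Compare charge as well as peak, since potassium channel blockers prolong release. If that's unaffordable, buy temperature control and clamp a subset on a borrowed rig.

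Meanwhile, audit the spreadsheet. The usual correction is EPP/(1 - 0.8 × EPP/driving force), with reversal near 0 mV. Amplitudes scaled to -75 mV must be paired with that driving force. Calculate quantal content per fibre, and check that conclusions survive factors from 0.6 to 1.

Replace hand picking with template detection in Clampfit or Stimfit, using fixed settings. Myasthenic MEPPs can sink into the noise, and missing them makes quantal content falsely low, so test recovery of simulated small events added to real baseline. If many are lost, report EPP size as the primary outcome.

Keep your present sampling, because more events will barely help. Stimulate at 0.2 to 0.5 Hz, hold temperature within 0.5°C, and reject fibres depolarised beyond -60 mV or drifting over 5 mV. Before starting, pilot 3,4-diaminopyridine as a positive control, and include a short 40 Hz train, since extra initial release may be lost to faster rundown.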